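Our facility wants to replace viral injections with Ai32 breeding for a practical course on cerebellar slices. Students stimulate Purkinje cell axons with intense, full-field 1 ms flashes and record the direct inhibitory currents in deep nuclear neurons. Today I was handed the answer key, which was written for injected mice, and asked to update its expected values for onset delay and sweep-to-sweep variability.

I am tempted to raise both numbers, since a slower response sounds like a sloppier one. But they answer different questions, so I need to think about each separately.

The delay may well increase. If the allele supplies less ChR2, the axons need longer to reach threshold. I will get the size of that shift from a few pilot recordings.

Variability only increases if the extra wait differs between sweeps. With intense light and many Purkinje axons contributing, I expect it to be almost the same each time. Moving every onset by the same amount leaves the standard deviation where it was. If I doubled the allowed jitter, students might accept a poorly illuminated slice as normal.

My draft key will say, "Expect a later onset, with jitter about as low as before." I am borrowing that expectation from thin evidence in another pathway, so the pilots must check it. I will keep the old light and temperature settings, measure flash-to-onset time on individual sweeps, and take each cell's standard deviation. If failures or extra scatter appear, I will vary the power first.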